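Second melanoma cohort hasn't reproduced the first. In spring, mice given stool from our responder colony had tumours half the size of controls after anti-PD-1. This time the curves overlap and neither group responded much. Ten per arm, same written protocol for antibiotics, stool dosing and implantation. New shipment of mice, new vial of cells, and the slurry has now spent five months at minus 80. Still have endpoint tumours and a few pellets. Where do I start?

Start by overlaying the individual growth curves from both cohorts. If controls match spring and only the stool benefit has gone, suspect the transfer. If controls also grew faster or responded less, suspect the cells, antibody or mice. My first bet is failed engraftment, although without an isotype arm you cannot tell whether anti-PD-1 worked at all.

The pellets are your most useful samples. Sequence part of each by 16S alongside the slurry, fresh colony stool and any spring material. If recipients lack donor taxa and resemble controls, the transfer failed. Five months at minus 80 is usually tolerable with glycerol, but much less so without it or after thawing, and sequencing the slurry will not show viability. The new mice may also carry flora that rebound after antibiotics and resist colonisation even by fresh stool, so check the supplier and barrier room.

If engraftment looks good, turn to the cells. Compare passage number and source with the spring vial, and test for mycoplasma. Check the antibody clone, lot, dose and storage too. Keep the tumours for CD8 staining, ideally beside spring tissue, but treat that as supporting evidence, because large endpoint tumours are often poorly infiltrated whatever the cause.

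Next, run a pilot with about five mice per arm from the source you will use again, comparing fresh responder stool, stored slurry and your control preparation. Check engraftment after two and four weeks by donor and native taxa, since total bacterial load recovers even without a transfer. The pilot needs no tumours. Meanwhile, expand and bank cells from the stock closest to the spring vial. Then repeat with responder and control stool, each with anti-PD-1 and isotype, confirming engraftment before implantation and allowing at least a week after gavage for the community to establish. If possible, include mice from the responder colony itself, since a response in them but not in recipients points to the transfer. Cohousing then becomes your fallback, but pilot that too, as it may not overcome resistant flora.

Spread each arm over at least four cages and plan for a smaller effect than halving. Ten mice may represent only two cages, so the spring result could have overestimated the benefit.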